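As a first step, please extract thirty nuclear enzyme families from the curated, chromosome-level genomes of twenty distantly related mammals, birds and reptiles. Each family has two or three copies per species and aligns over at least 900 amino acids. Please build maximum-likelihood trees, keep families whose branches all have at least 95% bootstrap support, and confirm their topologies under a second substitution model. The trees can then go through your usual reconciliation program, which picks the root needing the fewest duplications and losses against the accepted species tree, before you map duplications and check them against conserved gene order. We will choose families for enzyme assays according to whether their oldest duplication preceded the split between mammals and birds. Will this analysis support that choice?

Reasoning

The age of the oldest duplication depends on where each tree is rooted, and bootstrap support says nothing about the root. Minimising duplications and losses could therefore favour a tidy but wrong history, so it matters how distinct the alternatives are in your families.

Take one with two copies per species. If they arose before mammals and birds split, the tree contains two groups, each repeating the species tree. Rooting between them costs one duplication and no losses, while rooting inside either adds events. If the copies arose separately in the two lineages, the mammalian copies group together, as do those of birds and reptiles. These histories differ even as unrooted trees, and a third copy adds an event without erasing that distinction.

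Losses could hide an ancient duplication if different lineages kept different copies. But all twenty species retain two or three, so that would generally require replacement duplications as well as losses. Curated chromosome-level genomes make false absences unlikely, and anciently separated copies would tend to occupy different chromosomal neighbourhoods, which your gene order check examines.

Wrong branches are another concern, because reconciliation explains them by inventing duplications and pushing them towards the root. Here, at least 900 aligned amino acids, 95% support throughout and agreement under a second model leave little room for that. Incomplete lineage sorting can disturb short branches within mammals or birds, but it is very unlikely to shuffle genes across the long branches separating those groups. The filtering may cost you families, though you only need reliable assay candidates.

Gene conversion could make old copies look young by homogenising them. It usually affects short tracts, however, so it would tend to produce conflicting signals that your support threshold screens out. Even extensive conversion leaves the flanking genes in place for your comparison.

I am confident this analysis will support your choice among the families that pass, so we can go ahead as you have specified.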